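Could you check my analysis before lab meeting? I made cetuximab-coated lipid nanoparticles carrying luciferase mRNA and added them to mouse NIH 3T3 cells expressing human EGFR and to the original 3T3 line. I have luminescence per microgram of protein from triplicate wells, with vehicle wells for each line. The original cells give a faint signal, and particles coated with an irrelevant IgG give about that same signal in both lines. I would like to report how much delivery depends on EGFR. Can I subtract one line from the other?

A faint signal in untransfected cells arises when they take up particles nonspecifically, or when the targeting antibody recognizes their own version of the receptor. The second route is a concern in hamster cells, where limited evidence suggests that cetuximab recognizes the native EGFR. There, you would measure background by adding excess free antibody to the engineered cells, and block the parental cells too before calling their signal nonspecific.

Your cells come from a mouse, and cetuximab does not bind mouse EGFR, so that route is closed. Your irrelevant IgG particles also show that nonspecific uptake is similar in the two lines. Go ahead with your subtraction.

1. Subtract each line's mean vehicle reading from its protein-normalized luminescence.
2. Subtract the corrected parental value from the corrected engineered value to obtain EGFR-dependent delivery.
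3. Divide that difference by the corrected engineered value if you also want the dependent fraction.

Repeat on separate days and report the mean and spread across those experiments. You can describe the faint parental signal as nonspecific delivery.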